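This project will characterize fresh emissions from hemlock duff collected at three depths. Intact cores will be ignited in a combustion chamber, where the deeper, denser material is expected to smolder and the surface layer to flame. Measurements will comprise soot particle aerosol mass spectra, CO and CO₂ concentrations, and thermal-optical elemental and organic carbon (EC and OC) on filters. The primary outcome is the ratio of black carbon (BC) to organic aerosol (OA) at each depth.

For every core, BC will equal the nitrate-equivalent C₁⁺–C₄⁺ signal divided by collection efficiency and by a relative ionization efficiency derived from those ions. OA will come from coincident laser-on measurements.

We will exclude C₅⁺ and above because they can constitute around 90% of the cluster signal during smoldering, probably through laser charring of organics. C₅⁺ is the leading contributor, so the traditional five-cluster sum is also unsuitable.

Because evidence for this cutoff remains slight, we will verify BC/OA at each depth against EC/(1.8 × OC), after correcting OC for adsorbed vapor.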